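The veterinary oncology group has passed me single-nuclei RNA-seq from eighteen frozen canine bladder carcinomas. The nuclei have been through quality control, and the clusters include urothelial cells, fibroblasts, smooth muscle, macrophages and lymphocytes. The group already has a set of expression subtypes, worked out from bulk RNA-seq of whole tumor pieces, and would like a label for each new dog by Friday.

Those muscle, fibroblast and immune nuclei won't necessarily appear in proportion to their share of bulk RNA. Summing everything therefore won't reliably recreate whole tissue, and could drag a tumor toward references with similar normal cells. I'll identify neoplastic nuclei by markers and inferred copy number, sum only their raw counts per dog, and classify that profile. An all-nuclei sum will serve as a comparison. Experience elsewhere is mixed, so I'll test both against any matched bulk and confirm that these subtypes aren't mainly stromal or immune.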